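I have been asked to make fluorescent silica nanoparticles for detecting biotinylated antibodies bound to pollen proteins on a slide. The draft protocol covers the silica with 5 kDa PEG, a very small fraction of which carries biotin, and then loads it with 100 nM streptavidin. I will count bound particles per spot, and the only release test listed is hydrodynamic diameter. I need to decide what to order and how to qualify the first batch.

I should make a second batch with 3 kDa background PEG under the same 5 kDa biotin tether, and let target capture decide between them.

My reason comes from gold of 25 nm radius. There, sparse biotin on PEG as long as the surrounding 5 kDa chains gives over tenfold slower attachment than it does with a shorter background, despite a hundredfold streptavidin excess. The size distributions are indistinguishable, so our release test would pass both. I don't know that silica behaves the same way, but I have no grounds for assuming it escapes.

My steps will be these:

1. I will prepare both coatings with the same biotin fraction.
2. I will split each and load one half at our usual 100 nM and the other at 1.7 μM, for equal times. The higher level needs to be at least ten times the usual one and to reach the micromolar range. Particles go slowly into stirred protein to limit cross-linking.
3. I will wash all four samples and match their particle counts.
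4. I will measure capture on a biotinylated antibody surface, keeping well below the diffusion-limited rate so that transport cannot mask differences in activity.
5. I will subtract each sample's counts on a blocked surface.

A several-fold gain from either change means the draft underperforms, though it won't tell me why. In that case I adopt the change, preferring the shorter background because it saves protein, and check that it still resists fouling on our slides. If only heavy loading helps, I will treat biotin-free particles identically, since I want the streptavidin anchored through biotin. Similar activity would point to nonspecific adsorption and call for a new coating.

If all four bind weakly, I troubleshoot the coating and the assay. If all bind strongly and alike, the draft stays. Today I will order both background lengths.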